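A test tuned to something that responds easily can make a less responsive subject seem inert. The yeast complex HOPS, for instance, links artificial membranes containing just a little of the lipid PI3P. Its relative CORVET can look inactive on that recipe, yet works when PI3P makes up about a tenth of the lipid.

Animal behavior offers another example. Calibrated bristles that provoke withdrawal of a rat's paw may all be too gentle for its chin during feeding. The chin seems insensitive until the tester reaches for stiffer ones.

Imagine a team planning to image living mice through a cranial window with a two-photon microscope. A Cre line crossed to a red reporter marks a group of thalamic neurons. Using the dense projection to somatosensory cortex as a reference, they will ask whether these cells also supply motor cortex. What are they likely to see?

Their reference is an undemanding target, like HOPS or the paw, and a label sufficient for it may leave sparse fibers at background. Motor cortex could look empty even if innervated. This is only a suspicion here, but in cortical layer 6b a reporter can show one pathway and wholly miss another, probably through weak labeling.

A bright reference therefore cannot certify a blank. The team should inject a strong Cre-dependent, membrane-bound GFP virus into one side of the thalamus, include large injections, and wait three to four weeks. After confirming which cells took it up, they should search serial sections through motor cortex itself as well as the incoming tract.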